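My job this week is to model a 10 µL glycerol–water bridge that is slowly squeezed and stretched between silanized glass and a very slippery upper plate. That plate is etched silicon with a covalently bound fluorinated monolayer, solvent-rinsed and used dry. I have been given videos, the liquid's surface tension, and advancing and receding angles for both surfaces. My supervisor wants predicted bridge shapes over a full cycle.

Can I trust the glass's dry angles? They become doubtful when the opposite plate is oil-infused, because oil can cross the bridge and build a pinning ridge. This plate is dry and its coating is bound, so there is no mobile oil to cross. The ordinary model applies. I'll use the supplied tension and solve the Young–Laplace equation at fixed volume. Each contact line stays put while its angle lies between its own receding and advancing values, and moves on reaching either one. Then I'll overlay the predicted shapes on the videos.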